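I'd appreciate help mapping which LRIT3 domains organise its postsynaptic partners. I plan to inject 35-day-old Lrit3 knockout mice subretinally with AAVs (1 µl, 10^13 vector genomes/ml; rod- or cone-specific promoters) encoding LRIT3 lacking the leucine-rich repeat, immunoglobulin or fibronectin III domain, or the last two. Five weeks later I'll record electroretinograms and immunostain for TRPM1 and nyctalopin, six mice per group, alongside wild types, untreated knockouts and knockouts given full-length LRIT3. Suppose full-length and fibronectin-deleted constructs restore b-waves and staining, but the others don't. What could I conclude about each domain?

To rescue, a construct must be expressed, fold, leave the endoplasmic reticulum, reach the photoreceptor terminal and then organise its partners. Success shows that all of those steps worked well enough. Failure does not tell you which one broke.

Could the inactive constructs simply be missing from the synapse? That is a realistic possibility, because removing a whole extracellular domain from a membrane protein can cause misfolding, degradation or loss of an interaction needed for targeting or retention. Full-length rescue validates the vector and promoter, and the fibronectin deletion shows that one particular deletion is tolerated, but neither tells you where the other proteins go. Your readouts all lie downstream of LRIT3. An absent protein and a correctly placed but inactive one would both leave you without b-waves or synaptic TRPM1 and nyctalopin, however many mice you used.

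Add staining for LRIT3 itself, using an epitope retained in every construct or a common tag, together with a ribbon or cone terminal marker. Confirm transduction in the same regions, and assess rods and cones separately, since their requirements may differ. A protein that reaches terminals in amounts comparable to the rescuing constructs but restores nothing would implicate the deleted domain in organising the synapse. One that is undetectable or stuck in cell bodies would point to a defect in expression, stability or trafficking, leaving its synaptic role untested.

As designed, you could conclude that the fibronectin III domain is dispensable for localising TRPM1 and nyctalopin and restoring the b-wave, under AAV expression in the photoreceptor types rescued. The leucine-rich repeat and immunoglobulin domains are each needed for rescue at some step, and the double deletion adds little because it already lacks the immunoglobulin domain. You could not say that either domain organises the postsynaptic partners until you show that the protein lacking it reaches the synapse.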